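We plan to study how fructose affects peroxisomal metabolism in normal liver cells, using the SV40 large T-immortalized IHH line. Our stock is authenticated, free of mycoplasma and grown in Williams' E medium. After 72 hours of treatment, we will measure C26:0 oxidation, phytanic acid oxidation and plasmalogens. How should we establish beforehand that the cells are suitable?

Misidentified or contaminated cells would be most people's first concern, and your testing covers both.

The harder issue is that your endpoints share an organelle but depend on different supply routes. One route can fail while the others keep the organelle looking healthy, so each needs its own test.

Catalase import, by the PTS1 signal, and C26:0 β-oxidation both look normal in IHH cells. Yet the line lacks PEX7, the receptor for PTS2 enzymes needed in phytanic acid α-oxidation and plasmalogen synthesis. Two of your three endpoints would start markedly low, potentially hiding any fructose effect. This is known from a single stock, but assume it until yours tests otherwise.

Stain for catalase and thiolase alongside HepG2 and, ideally, PEX7-deficient cells. Punctate catalase with diffuse thiolase indicates selective PTS2 failure. Next, blot thiolase and alkyl-DHAP synthase, where seeing only the larger precursors means that import has failed. Confirm with a PEX7 blot and amplification of every exon, expecting exon 1 to fail.

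Plan to do the oxidation assays in HepG2 and the plasmalogen work in control skin fibroblasts. HepG2 can itself be very low in plasmalogens, so use it for that endpoint only after comparing your stock with those fibroblasts in the same assay.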